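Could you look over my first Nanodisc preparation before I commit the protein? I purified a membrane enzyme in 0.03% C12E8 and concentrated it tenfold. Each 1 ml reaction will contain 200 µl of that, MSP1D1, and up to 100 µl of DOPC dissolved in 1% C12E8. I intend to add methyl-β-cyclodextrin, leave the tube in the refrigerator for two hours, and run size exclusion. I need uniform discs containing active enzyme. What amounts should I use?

A quick answer would supply the amounts and leave your refrigerator step in place, costing you yield and uniformity. Although DOPC is fluid at 4 °C, cold assembly with cyclodextrin gives lower, broader, earlier peaks, probably because detergent capture outruns lipid exchange. Waiting longer is no substitute for warmth.

1. Count all the detergent. Concentrators retain C12E8 micelles, so your protein contains roughly 0.3%. With the full lipid addition, the reaction contains 0.06% plus 0.10%, or 0.16%. Multiplying by 18.6 gives about 3.0 mM.
2. Combine the components in glycerol-free buffer, starting near eight MSP1D1 per enzyme. Move toward sixteen if detergent reaches 0.5–1%. Extra scaffold helps yield more than extra cyclodextrin does, although it makes more empty discs.
3. Titrate added lipid from zero in 100 µl trials, since the enzyme may bring enough of its own. Recalculate the detergent for each tube.
4. Prewarm for 5 minutes at 30 °C.
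5. Add equimolar cyclodextrin in one portion and mix immediately. The full reaction above needs about 3.0 µmol. An excess can strip lipid.
6. Hold at 30 °C for 10 minutes for trials, or 15 minutes for 1 ml. Going to 40 °C gains little and risks denaturation.
7. Centrifuge at 100,000 × g for 20 minutes at 4 °C, then run the column cold without detergent.
8. Compare peak height and width at 280 nm, because scaffold fluorescence varies with temperature and detergent. Confirm that enzyme and scaffold coelute ahead of empty discs.
9. Resolubilise some discs with detergent and substrate, and compare turnover per enzyme with the starting material. Low activity in intact discs may simply reflect the lipids.

The cold penalty is known from empty discs, and its size for loaded discs is uncertain. If your enzyme is sensitive to heat, test aliquots and use the lowest temperature that gives a sharp peak with retained activity.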